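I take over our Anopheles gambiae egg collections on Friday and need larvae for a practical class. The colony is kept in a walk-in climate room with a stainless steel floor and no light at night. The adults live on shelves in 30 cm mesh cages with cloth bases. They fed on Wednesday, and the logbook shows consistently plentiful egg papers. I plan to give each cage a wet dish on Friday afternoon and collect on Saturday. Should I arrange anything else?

Your mosquitoes are confined to 30 cm cages with cloth bases, so they never reach the room's steel floor. Go ahead with the ordinary collection in darkness.

Unlit nights become a concern when females fly freely in a large cage with a reflective floor. There they often lay on the metal, and the remedy is a dim lamp directed overnight at a dish near their shelter. Your females will be a short flight from the dish, with no shiny surface to lay on, and the logbook confirms that the arrangement works. You need no lamp.

On Friday, put a water-soaked sponge in each dish, lay filter paper over it and place it in the cage before dusk. That is two days after feeding, which is suitable timing. Leave the room on its normal cycle. Remove the dishes on Saturday morning, keep the eggs moist and transfer them to rearing trays as usual. To check viability, score about 200 eggs after three days. An established colony can reach roughly 85–90% hatching.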